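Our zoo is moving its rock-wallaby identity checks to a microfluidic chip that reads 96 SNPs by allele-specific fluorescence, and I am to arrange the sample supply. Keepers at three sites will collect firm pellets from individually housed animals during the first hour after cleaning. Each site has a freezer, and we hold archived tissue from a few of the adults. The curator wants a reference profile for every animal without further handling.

A chip needs amplifiable wallaby DNA just as a sequencing panel does, and that DNA sits mainly in the pellet's thin outer coating. Having keepers freeze pellets for me to shave would be easiest, but could cost most of the markers. I want the coating rinsed off while it is fresh.

Each site will get wide tubes holding the kit's starting volume of lysis buffer, which is 800 µL of CD1 for PowerFecal Pro. The keeper drops in one pellet straight away, closes the lid and shakes so that liquid sweeps every side while the pellet stays whole. I will demonstrate this personally, because merely standing a pellet in buffer gives up most of the benefit. The keeper then discards the pellet, holds the liquid on ice and gets it to −20°C quickly. Shipments must stay frozen.

I will book extractions within a month of collection. The wash enters the first kit step directly, with an hour at 65°C and seven minutes of vortexing at full speed. After purification, I will reduce the 100 µL eluate to 50 µL.

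Experience with this procedure rests on koalas and a single kit, so I must confirm it for wallabies and our chip. I will start with the adults whose tissue we hold, try a few shaking times and strengths on pellets from each, and adopt one setting across all sites. Comparing their calls with tissue will expose errors such as lost alleles.

My quality measure will be the number of uncalled SNPs divided by 96. Total DNA concentration includes feed and bacteria, so it cannot settle the matter. I will review the average, the poorest profiles and the proportion meeting our cutoff. If a site cannot manage washing, it can store pellets in ethanol, and I will remove them, centrifuge the liquid and extract the sediment, expecting more gaps.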